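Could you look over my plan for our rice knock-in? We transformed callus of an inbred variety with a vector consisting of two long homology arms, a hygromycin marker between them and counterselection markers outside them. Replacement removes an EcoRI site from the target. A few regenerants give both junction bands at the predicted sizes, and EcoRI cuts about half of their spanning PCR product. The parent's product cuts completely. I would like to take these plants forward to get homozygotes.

Go ahead with those plants. Fully resistant plants take priority when a nuclease has cut the target and the donor can recreate the junction, because losing both sites probably marks strong, early cutting. Your vector induces no break, so that reasoning does not apply. One replaced allele beside one intact allele is just what you should expect.

Self each candidate and genotype about twelve offspring, looking for those that retain the junctions and lack the original allele. Then confirm both ends by DNA blotting and long-range PCR, as usual.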